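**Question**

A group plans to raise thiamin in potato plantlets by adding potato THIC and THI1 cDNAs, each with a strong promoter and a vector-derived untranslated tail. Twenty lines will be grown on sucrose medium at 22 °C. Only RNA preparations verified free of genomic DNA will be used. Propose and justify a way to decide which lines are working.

**Model answer**

Transgene DNA masquerading as transcript is the usual concern, but the verified preparations exclude it.

More important is that the quantity of interest has an existing counterpart that may move the other way. Combining such quantities pulls an effect towards zero. In sequence-learning tasks, for example, averaging people's early slowing with their later adaptation probably underestimates how much a new sequence disrupts them.

Here, primers within the coding region would combine introduced and endogenous messages. Any endogenous decline would be deducted from the apparent overexpression, and useful lines might be rejected.

Arabidopsis with both transgenes can accumulate over tenfold more free thiamin at near-normal total transcript levels. Its endogenous copies appear to be suppressed, even the riboswitch-free THI1. Potato needs checking, using untranslated regions found only in the endogenous messages.

The group should detect each transgene across its junction with the vector-derived tail, confirming no signal in untransformed plantlets. It should then measure free thiamin, thiamin monophosphate and thiamin pyrophosphate individually by LC–MS/MS, and retain expressing lines with improved vitamin levels, whatever their total transcripts.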